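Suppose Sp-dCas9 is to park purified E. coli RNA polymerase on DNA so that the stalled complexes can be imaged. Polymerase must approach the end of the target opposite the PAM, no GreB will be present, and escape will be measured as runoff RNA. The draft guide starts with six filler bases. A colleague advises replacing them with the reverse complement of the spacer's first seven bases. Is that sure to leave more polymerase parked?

Let N polymerases each transcribe once, let f be the fraction of templates carrying dCas9, and let p be the probability of passing it. Empty templates yield N(1 − f) runoff transcripts, and occupied ones yield Nfp. Dividing by the no-dCas9 yield gives

R = 1 − f + fp, so p = (R − 1 + f)/f.

At matched occupancy, differences in R therefore reflect passage. Leaving six unpaired bases on the guide raises p from the PAM-distal side, and adding more dCas9 cannot push R below p.

So yes, the advice works with this polymerase and no GreB, at the one target where it is established. Removing the filler brings read-through down to roughly 40%, and the seven-base inverted repeat takes it to about 10%. Another target may respond differently.

Make both the bare guide and the repeat guide. Measure R in replicate single-round reactions with equal occupancy and timing, alongside no-dCas9 and PAM-proximal controls. Prepare the imaging samples with whichever gives the lower p.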